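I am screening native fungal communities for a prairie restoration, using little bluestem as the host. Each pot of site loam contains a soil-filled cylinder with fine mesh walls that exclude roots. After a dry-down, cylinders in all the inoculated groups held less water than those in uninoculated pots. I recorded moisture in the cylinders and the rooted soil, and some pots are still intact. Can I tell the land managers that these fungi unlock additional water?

Announcing that now could credit the fungi with water the grass would get anyway on site. Mesh can act as a partial air gap in drying loam, however carefully you packed it. Your uninoculated cylinders may have been cut off, while hyphae kept the others connected.

What you chiefly lack is a picture of the same loam without a wall. Prepare several fungus-free cores at the pots' bulk density, each 5 cm high, and divide half with horizontal mesh at 2.5 cm. Saturate them and install tensiometers at heights of 1.25 and 3.75 cm. Record potentials as they dry from above, and weigh them morning and evening.

Examine the moisture range your pots reached, noting where it exceeds the instruments' reach. If the sensors diverge more across mesh at comparable flux, you have a barrier. Quantify it with K = q/(Δh/Δz − 1), taking q as half the evaporation volume per area and time, Δh as bottom minus top matric head, and Δz as their spacing in matching units. A retention curve will not reliably expose it. If mesh makes no difference throughout, no correction is required.

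Otherwise, use the retention curve to express each pot's own rooted-soil moisture as a potential. Locate it in the top-sensor records, read the bottom sensor for each core type, and translate both into water contents. You now have walled and unwalled expectations for every cylinder.

Confirm that uninoculated cylinders meet the walled expectation. A community earns your claim only by drying its cylinders past the unwalled one, by more than replicate variation and differences in path length and drying speed explain.

Before rejecting any community, test retention and conductivity in intact, mesh-free samples against controls, at matched potential and matched water content, because walls can mask structural benefits. Bridging remains an inference from sparse evidence, so let your own calibration decide.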